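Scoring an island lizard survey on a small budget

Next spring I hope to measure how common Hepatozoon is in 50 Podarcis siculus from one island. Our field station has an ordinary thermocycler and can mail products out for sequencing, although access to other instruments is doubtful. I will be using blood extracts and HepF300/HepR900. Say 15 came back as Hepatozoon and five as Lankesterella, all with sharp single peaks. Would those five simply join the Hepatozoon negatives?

Best answer: A trace shows whichever product dominates the tube, so sharp peaks do not amount to a full inventory of the blood. Podarcis carrying both parasites can read as pure Lankesterella, though too few cases are known to say how often. Mark your five "eimeriorinid present, Hepatozoon undetermined".

If you can borrow a qPCR machine, retest them by melt curve with JM4_F/JM5_R and look for the peak near 81°C that matches a Hepatozoon standard. In fact, run all 50, because ordinary PCR with your primers misses roughly a quarter of the infections qPCR picks up.

Otherwise, first try hemogregarine-specific primers such as the HEMO pair and sequence the products, although their success at recovering hidden Hepatozoon is unproven. Either retest needs a blank and a known Hepatozoon positive. A Hepatozoon melt peak or sequence means co-infection. Getting neither, with working controls, means "not detected".

Report detected prevalence from positives over total to positives plus unresolved over total. If your five remained unresolved, you would write 15/50 to 20/50, or 30–40%.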